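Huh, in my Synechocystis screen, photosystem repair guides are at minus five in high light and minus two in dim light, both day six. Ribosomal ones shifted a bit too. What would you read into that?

My bet is that the repair genes really do matter more in high light, but that the gap is inflated by faster growth. High light damages photosystem II faster, so the direction makes sense. However, those cultures probably also went through more doublings by day six, which deepens the dropout of any costly guide. The ribosomal shift is your hint of that, assuming it went the same way.

I'd weigh three contributions:

1. There is a specific need for repair. Your repair guides are 2.5 times as depleted in high light. If other guides that sit at minus two in dim light only reach about minus three, the extra two log units are the interesting part.
2. The cultures had different numbers of doublings. Work these out from your OD730 and dilution records. If high light gave about 2.5 times as many, growth alone could explain the whole gap. Ribosomal guides could still shift only a little if they were already near the detection floor, so check their counts.
3. Translation itself matters more in high light. Replacing the D1 protein takes constant synthesis, and faster growth needs more ribosomes, so part of the ribosomal shift may be real. That makes those guides an imperfect yardstick on their own.

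The quickest check is to plot high light against dim light for every guide, centred on the non-targeting controls, and fit a smooth trend. If several guides per repair gene fall clearly below it across replicates, I'd believe a light-specific effect. If they sit on it, you're mostly seeing growth. This is safer than dividing by doublings, which misleads once guides bottom out.

To confirm it, grow two or three knockdowns, such as ftsH2, beside a non-targeting strain at both intensities, keeping them dilute to avoid self-shading. Following Fv/Fm through a high-light treatment with and without lincomycin will separate faulty repair from greater damage. If you rerun the screen, harvest at matched doublings.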